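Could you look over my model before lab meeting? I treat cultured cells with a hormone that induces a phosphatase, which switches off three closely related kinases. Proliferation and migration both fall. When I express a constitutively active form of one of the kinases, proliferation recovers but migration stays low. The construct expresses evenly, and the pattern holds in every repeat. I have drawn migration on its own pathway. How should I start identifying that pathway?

First test whether a sibling kinase controls migration. Your construct restored one isoform and left two inhibited, so recovered proliferation validates it only for that isoform's jobs.

Knock down each kinase separately, confirm that its relatives are spared, and measure both outputs. If migration follows a sibling, try rescuing with that sibling's active form. If single knockdowns do nothing, combine them. Also knock down the phosphatase during treatment, since a weakened response places migration downstream of it.

Meanwhile, report only that the tested isoform was insufficient to restore migration.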